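A rat lymph vessel with two valves usually slows its beating when you push fluid through it. Cut a longer piece, apply the same gentle gradient, and it generally carries on regardless. It is healthy, but its extra resistance probably leaves too little shear to trigger relaxation.

Likewise, a stain that finds the protein LRRK2 in human blood cells can show nothing in normal mouse cells, probably because they make less. The mechanisms differ, but in both, conditions adequate for one subject leave another below threshold.

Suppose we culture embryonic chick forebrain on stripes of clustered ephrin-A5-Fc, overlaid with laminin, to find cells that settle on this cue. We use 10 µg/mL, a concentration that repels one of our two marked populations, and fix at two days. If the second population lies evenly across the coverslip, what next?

Notice that the concentration has proved itself only on the first population, our short vessel or human cell. Should the second need more, we would record a graded difference as total indifference and drop a real candidate.

For chick cells and this cue, that is only a suspicion. But in mouse cultures, EphB1-Fc repels interneurons at 10 µg/mL, while striatal accumulation appears at 50. So before changing cues, titrate to at least 50 µg/mL beside the original dose. Match Fc-only controls in molarity and clustering antibody, and count each population separately. A hidden stop response should appear as accumulation on the cue, with controls remaining even.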